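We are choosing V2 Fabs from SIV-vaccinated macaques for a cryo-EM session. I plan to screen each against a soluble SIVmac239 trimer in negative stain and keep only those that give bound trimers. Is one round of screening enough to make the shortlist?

One round could discard usable antibodies. Some V2 Fabs decorate only protomers of one SIV or HIV-1 Env but bind another trimer whole. Try those cases on stabilized HIV-1 CH505.N156Q SOSIP before calling them disruptive, especially any that neutralize better without the N156 glycan. Yours will need to cross-react with HIV-1, so test that. Certain N156 mutants lose much of their PGT145 binding and form more non-native particles, so check binding before PGT145 purification and confirm intact trimers by EM before mixing. Shortlist every Fab that occupies either trimer intact.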